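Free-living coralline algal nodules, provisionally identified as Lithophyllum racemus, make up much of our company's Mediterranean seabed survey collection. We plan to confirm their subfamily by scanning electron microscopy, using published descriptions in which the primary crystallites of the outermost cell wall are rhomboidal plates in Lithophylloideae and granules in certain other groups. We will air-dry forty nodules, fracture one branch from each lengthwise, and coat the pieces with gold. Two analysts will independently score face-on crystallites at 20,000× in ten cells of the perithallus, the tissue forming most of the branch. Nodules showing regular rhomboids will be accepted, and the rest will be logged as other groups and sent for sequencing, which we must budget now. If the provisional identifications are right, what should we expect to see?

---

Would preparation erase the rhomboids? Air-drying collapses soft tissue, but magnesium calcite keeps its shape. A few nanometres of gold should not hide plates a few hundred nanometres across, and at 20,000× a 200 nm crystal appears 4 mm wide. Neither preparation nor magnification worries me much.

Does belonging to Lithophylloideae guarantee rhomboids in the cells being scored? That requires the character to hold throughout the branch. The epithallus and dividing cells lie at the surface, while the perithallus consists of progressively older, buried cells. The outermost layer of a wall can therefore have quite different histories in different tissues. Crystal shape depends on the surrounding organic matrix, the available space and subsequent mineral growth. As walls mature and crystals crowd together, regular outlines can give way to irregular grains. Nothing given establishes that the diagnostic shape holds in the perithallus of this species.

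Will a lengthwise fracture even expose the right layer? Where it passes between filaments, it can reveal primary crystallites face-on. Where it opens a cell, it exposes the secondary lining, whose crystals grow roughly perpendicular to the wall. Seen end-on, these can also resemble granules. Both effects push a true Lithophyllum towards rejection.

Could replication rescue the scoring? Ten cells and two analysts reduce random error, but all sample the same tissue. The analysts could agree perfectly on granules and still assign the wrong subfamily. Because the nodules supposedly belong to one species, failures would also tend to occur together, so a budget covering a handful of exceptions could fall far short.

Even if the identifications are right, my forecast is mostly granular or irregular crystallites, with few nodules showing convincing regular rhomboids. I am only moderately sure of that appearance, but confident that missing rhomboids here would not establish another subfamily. Before paying for forty sequences, can I rescue the screen by looking elsewhere in the nodule? If shape varies with tissue, some other layer may keep its plates, but the set-up gives me no way to tell which. In Lithophyllum, they have been found experimentally to be most regular in the hypothallus, meaning the basal cells or a secondary layer overgrowing a buried conceptacle. The epithallus, despite lying at the surface, is usually a poor substitute. This rests on sparse, qualitative evidence, and laboratories only partly agree, so I would want to see it in this collection before relying on it.

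I would expect the perithallus to put genuine Lithophyllum at risk of rejection, and would plan to score the outermost walls between hypothallial filaments. First sequence a few nodules and image both tissues in each, then set the budget according to how reliably rhomboids appear. Nodules lacking clear plates should remain unresolved until sequenced. I am moderately confident that changing tissue will help, and that small trial will show whether it does.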